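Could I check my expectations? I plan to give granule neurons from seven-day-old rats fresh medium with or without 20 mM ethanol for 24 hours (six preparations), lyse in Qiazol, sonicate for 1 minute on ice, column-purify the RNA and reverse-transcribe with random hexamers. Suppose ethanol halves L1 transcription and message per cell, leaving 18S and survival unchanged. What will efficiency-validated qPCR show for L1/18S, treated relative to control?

If I follow one of these neurons, it first experiences a medium change, with a brief shift in temperature and pH and fresh serum if that is used. This could disturb transcription, but control neurons experience it too. Ethanol may then evaporate gradually, which could weaken a real exposure, although your premise already specifies that message per cell has halved.

Could the neuron recover during harvest? It spends perhaps a few minutes out of the incubator, and erasing the difference would require it to double its L1 message in that time. That is implausible for a long transcript whose abundance should adjust over hours. Once Qiazol arrives, transcription stops and RNases are denatured, so the cell cannot respond to sonication.

The RNA itself might be sheared somewhat, but it would take extensive breakage within the short amplicons, differing between groups, to move the ratio. Both groups receive the same minute on ice, and random hexamers copy both fragmented message and non-polyadenylated 18S.

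I therefore expect L1/18S in treated cultures to be about 0.5 of control. With equal input and near-perfect efficiency, L1 should cross threshold about one cycle later, while 18S stays unchanged.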